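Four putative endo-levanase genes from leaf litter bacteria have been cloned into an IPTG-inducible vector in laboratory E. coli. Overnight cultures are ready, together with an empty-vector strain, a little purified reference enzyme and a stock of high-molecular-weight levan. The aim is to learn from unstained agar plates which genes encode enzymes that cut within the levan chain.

Count both cloudy and clear zones as candidate positives, and confirm them by thin-layer chromatography of the agar. This rule follows from how a zone develops.

Enzyme spreading from a spot creates a gradient of digestion. Because it cuts internally, it first makes long fragments and only later short sugars. If scattering fell with every cut, clearing would be a sufficient test. However, partly digested levan can be cloudier than untouched levan, possibly through aggregation, although that explanation is untested. The likely progression is from unchanged to turbid to clear. Concentrated enzyme can thus give a clear centre with a cloudy rim, while a highly active clone gives only cloudiness. Since appearance is ambiguous, the products must decide.

1. Dialyse the levan so that small sugars cannot mimic products. Add it at 5 g/L to LB agar with 0.5 mM IPTG.
2. Spot 5 µL of each culture, including the empty vector, and about 20 µg of reference enzyme in 5 µL.
3. Leave overnight at room temperature, then note turbidity and clearing separately.
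4. Sample the gradient with plugs from under the growth, each zone, its border and distant agar, including the controls. Melt them at 100°C.
5. Load 0.5 µL of each on silica beside levan, fructose, sucrose, 1-kestose and nystose.
6. Develop twice in chloroform, methanol and water (90:65:15 by volume) in a fume hood.
7. Dip in water-saturated butanol containing 3% urea and 1 M phosphoric acid, and heat for 10 minutes at 120°C.

Uncut levan remains at the origin. Internal cuts yield a ladder, which should be absent from distant and empty-vector plugs. Fructose alone suggests cutting from the ends, but extended endo-digestion also builds up fructose and disaccharide, so settle doubts with a liquid time course. Compare activities by initial reducing-sugar release.

The visual pattern rests on one enzyme and one levan of about 5 MDa, with no established clearing dose. Verify it on a pilot plate with your own materials.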